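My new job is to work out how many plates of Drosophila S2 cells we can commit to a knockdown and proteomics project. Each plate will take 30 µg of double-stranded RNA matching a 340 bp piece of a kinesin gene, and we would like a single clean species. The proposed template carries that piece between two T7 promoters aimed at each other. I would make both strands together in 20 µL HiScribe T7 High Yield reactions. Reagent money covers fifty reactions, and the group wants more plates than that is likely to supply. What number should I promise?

The plate count follows from yield per reaction, so I need to settle the template first. In one-tube T7 transcription with this kit, targets of 120–1,500 bp give about three to seven times more duplex when the promoters point away from each other, each into its own copy. Budgeting from the proposed template would shrink the project needlessly.

From left to right, my insert will contain three terminators (T7, rrnB T1, T7) that stop leftward transcription, the kinesin piece, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, the kinesin piece again, and three terminators that stop rightward transcription. A longer spacer buys nothing. Both copies must run the same way, because inverting one would have both promoters making the same strand.

After cloning, I'll confirm that neither copy has been lost. Then I'll linearize in the backbone so that the terminators stay attached.

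Letting the polymerase run off cut ends would also give the layout's advantage. But for targets of about 120–400 bp in these reactions, terminators leave fewer of the larger species that look like multimers. That cleaner product appears only once RNase T1 has removed the single-stranded tails, so I can't skip trimming.

Each 20 µL reaction gets 250 fmol of template and two hours at 37°C. Next come 2 U of TURBO DNase for 20 minutes at 37°C, RNase T1, and purification. My yield is:

dsRNA (µg) = A260 × 46.52 × dilution factor × volume (mL).

Absorbance won't tell me whether this target is one of those that give shorter duplexes with either layout, so I'll also look for the full-length band on a native gel.

With one good batch measured, I'll multiply its yield per reaction by fifty, divide by 30 µg, and promise that many plates, less a reserve for repeats.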